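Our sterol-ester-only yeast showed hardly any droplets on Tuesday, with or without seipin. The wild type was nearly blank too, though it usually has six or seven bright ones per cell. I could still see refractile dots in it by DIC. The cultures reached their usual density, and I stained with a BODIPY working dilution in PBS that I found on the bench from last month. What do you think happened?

My bet is that the old BODIPY dilution had gone off. Your wild type still had refractile dots by DIC and the cultures grew normally, so the droplets were almost certainly there but unstained. BODIPY is poorly soluble in PBS, and over a month on the bench it will aggregate, stick to the tube and bleach. Tuesday's images therefore tell you nothing about seipin either way.

Dilute a 1 mg/mL DMSO stock of BODIPY 493/503 to 1 µg/mL directly into the cell suspension and mix at once. Stain for 10 to 15 minutes in the dark, wash once and image promptly. Before repeating the whole experiment, split a wild-type culture and compare fresh dye with the old solution at identical settings. If only the fresh dye gives your usual six or seven droplets, you have the answer in half an hour.

If both are blank, check these in order:

- The microscope settings may have changed. Look at a GFP strain or fluorescent slide, and compare the 488 nm laser power, emission filter and exposure with the metadata from a good session.
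- The DMSO stock may also be bad. Borrow an aliquot that works, or use Nile red at about 1 µg/mL while you replace it.
- The signal may be bleaching while you focus, in which case untouched fields will start bright and fade. Find the cells by DIC and lower the laser power.

Even with good dye, expect the sterol-ester-only strains to have fewer, dimmer droplets than wild type, so use early stationary cultures and z-stacks through the whole cell. At 30°C they can look similar with or without seipin, so add a set grown at 37°C for 24 hours, which raises sterol ester content and droplet number and makes the defect clearer. Look at the wild type first in each session to confirm the stain, then choose an exposure that captures the mutants and keep it the same with and without seipin. Store the stock in small aliquots at −20°C in the dark, and throw away aqueous dilutions at the end of the day.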